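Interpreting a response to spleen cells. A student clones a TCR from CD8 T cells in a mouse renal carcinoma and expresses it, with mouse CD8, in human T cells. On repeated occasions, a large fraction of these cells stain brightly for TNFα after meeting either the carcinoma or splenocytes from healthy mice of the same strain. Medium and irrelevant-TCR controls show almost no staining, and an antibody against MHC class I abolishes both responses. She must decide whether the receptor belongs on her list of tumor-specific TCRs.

A hasty reading of such assays can clear a self-reactive TCR when TNFα is near background. Normal cells may stimulate enough for degranulation but too little for much cytokine, so a negative result needs CD107a staining. Here, however, splenocytes elicit abundant TNFα, so nothing has been hidden and the ordinary reading stands. Subtract the higher negative control, check that the remainder reproducibly exceeds three control standard deviations, and remove the receptor from the list as self-reactive. Blocking already confirms class I dependence, and CD107a could not reverse the call. Toxicity in animals remains a separate question.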